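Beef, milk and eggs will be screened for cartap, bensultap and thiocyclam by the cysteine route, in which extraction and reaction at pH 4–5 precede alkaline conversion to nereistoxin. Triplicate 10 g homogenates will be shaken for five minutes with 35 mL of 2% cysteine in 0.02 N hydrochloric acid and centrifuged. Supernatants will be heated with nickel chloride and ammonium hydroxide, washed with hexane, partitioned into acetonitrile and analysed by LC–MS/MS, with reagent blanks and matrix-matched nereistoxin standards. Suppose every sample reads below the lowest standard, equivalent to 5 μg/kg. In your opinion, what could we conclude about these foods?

A negative result depends on the parent insecticides having become nereistoxin. Matrix-matched nereistoxin standards correct for ionisation, and reagent blanks reveal contamination, but neither tests that conversion.

The hydrochloric acid must set the pH while also titrating the food, and 35 mL at 0.02 N supplies only 0.7 mmol. Cysteine, taken as the free amino acid, buffers very little at pH 4–6. As a rough estimate, bringing 10 g of beef or milk into range consumes 0.4–0.8 mmol, leaving little margin. Egg starts more alkaline and contains bicarbonate as well as protein, so it probably settles around pH 5.5–6.5. The cysteine step would then run outside its required range, and later heating with nickel and ammonia cannot be assumed to rescue it. Bensultap is particularly vulnerable because it is poorly water-soluble, so unreacted material can be discarded with the fat and pellet.

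The hexane wash is another route of loss. After ammonia treatment, nereistoxin is largely a neutral free base, which hexane can extract along with the fat. Unless the mixture is first reacidified, this loss could be substantial in all three foods.

The results would therefore show only that little nereistoxin reached the vials, without establishing that residues are below 5 μg/kg, especially in eggs. The extraction should be repeated with a strong formate or acetate buffer, confirming pH 4–5 in each slurry. The hexane wash should be done at about pH 5 and the acetonitrile partition at about pH 9. Negatives become reportable once each parent, spiked separately into each food before extraction, is adequately recovered near the reporting limit.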